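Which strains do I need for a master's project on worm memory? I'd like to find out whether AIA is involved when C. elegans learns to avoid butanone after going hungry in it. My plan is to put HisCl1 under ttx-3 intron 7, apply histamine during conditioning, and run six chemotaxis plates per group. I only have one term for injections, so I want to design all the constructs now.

Budget for a gcy-28d::HisCl1 strain and an AIA knockdown derived from it. With ttx-3 intron 7, expect the worms to learn despite histamine, which could leave your thesis wrongly dismissing AIA. The gcy-28d driver covers AIA plus several other neurons, and silencing that set removes almost all learning.

Inject the broad construct at 5 ng/µL with coexpressed GFP, integrate it, and list the labeled cells. For the derivative, inject equal concentrations of two plasmids making sense and antisense HisCl1 RNA from the long ins-1 promoter. Build a matching pair against GFP too. Double-stranded RNA can travel between cells, and lost fluorescence shows where it acts, though you can miss this in dim cells like ASI.

Train for 90 minutes without food in 1 mM butanone plus 10 mM histamine, with controls omitting odor or histamine. Wash, then assay on drug-free plates. The broad strain must learn when untreated and stay attracted after histamine alone.

Start the integration first, and make recovery of learning in the knockdown strain your project's test of AIA.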